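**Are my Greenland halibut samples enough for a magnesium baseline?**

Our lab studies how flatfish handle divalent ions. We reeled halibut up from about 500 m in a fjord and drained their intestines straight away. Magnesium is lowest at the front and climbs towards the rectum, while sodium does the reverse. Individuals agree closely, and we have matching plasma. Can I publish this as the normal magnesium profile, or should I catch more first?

**Best answer**

More fish sampled that way would share the same bias, which is also why their agreement proves little. Pulling a fish upward probably drives seawater into its intestine, even when it has no swim bladder. Seawater is poorer in magnesium and richer in sodium than gut fluid, so it could create your whole pattern.

Start by comparing osmolalities within each animal. Gut fluid and plasma should be close at rest. Suspect seawater if the front segment is higher by something like 100 mOsm/kg.

For a baseline, you need halibut that survive the haul and recover. Place most of the next catch in aerated tanks at fjord-bottom temperature, and dissect a few aboard for comparison. Nobody knows the shortest adequate wait, so spread sampling between about nine days and seven weeks and see where magnesium settles. Allow four days without food or handling beforehand, note gut contents, and process both groups alike. Tanks also remove the pressure of depth, so acknowledge that limit.

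Until then, label your profile as post-capture and draw no conclusions about resting absorption.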